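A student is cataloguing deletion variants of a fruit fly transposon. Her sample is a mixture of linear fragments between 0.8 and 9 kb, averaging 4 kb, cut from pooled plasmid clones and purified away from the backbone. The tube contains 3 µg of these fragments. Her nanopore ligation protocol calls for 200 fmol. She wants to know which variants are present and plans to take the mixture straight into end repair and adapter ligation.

**1. When would a mixture spanning these lengths call for a special amplification schedule?**

It would when only tens to hundreds of target molecules were available. After pre-amplification and molecular tagging, four rounds of ten cycles, separated by bead cleanup and transfer of one third into fresh mix, can make enough DNA while keeping the long products. Fractionating beforehand is usually premature.

**2. Does this student face that difficulty?**

She does not, because she already has micrograms of the target itself. Using fmol ≈ 1,515 × ng / mean length in bp, she has 1,515 × 3,000 / 4,000, or about 1,100 fmol. That is over five times her requirement. With no need for PCR, differences in amplification efficiency never come into play.

**3. What should she do next?**

She should follow her plan, taking about 530 ng through end repair and ligation. Her cleanup buffer and read filters must retain 0.8 kb fragments. Aligning the reads will reveal the variants, although read counts only approximate their proportions because library preparation and sequencing have their own length preferences.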